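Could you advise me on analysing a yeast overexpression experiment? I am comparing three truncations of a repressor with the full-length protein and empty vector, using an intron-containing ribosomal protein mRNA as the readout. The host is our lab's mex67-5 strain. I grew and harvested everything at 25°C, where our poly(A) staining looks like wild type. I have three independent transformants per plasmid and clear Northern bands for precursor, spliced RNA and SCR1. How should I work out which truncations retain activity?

Compare each construct's spliced RNA directly with the empty-vector value, using the samples you already have. First subtract background and divide each spliced band by its SCR1 band to obtain S. Then calculate 1 − S(construct)/S(empty vector), and show the spread among transformants. Use the full-length protein as your benchmark for activity, make sure the exposures are unsaturated, and report precursor levels separately.

Your strain can cause difficulty under other conditions. At 37°C, mex67-5 stops exporting mRNA, and the nuclear exosome may consume the retained message until even the vector control has too little to reveal repression. The answer in that case is to add rrp6Δ and collect cells while the control still has abundant spliced transcript.

Your cultures stayed at the permissive temperature, however, and your staining shows normal export. That source of loss is absent, so a double mutant would add work without helping this comparison. The depletion has not been seen consistently between labs, so test for it with an empty-vector time course if you ever add a temperature shift.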